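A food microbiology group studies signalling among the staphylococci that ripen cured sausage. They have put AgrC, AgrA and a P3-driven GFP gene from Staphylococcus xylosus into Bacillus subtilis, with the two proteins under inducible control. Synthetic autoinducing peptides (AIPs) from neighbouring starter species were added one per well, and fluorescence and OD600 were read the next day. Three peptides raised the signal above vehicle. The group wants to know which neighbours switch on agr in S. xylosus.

The receptor is working in a foreign host, where native inhibitors can activate it. On S. aureus AgrC-I in B. subtilis, expect the inhibitor AIP-III to give about 70% of the cognate response. Whether S. xylosus AgrC behaves similarly needs testing.

In a simple one-site model, blank-corrected fluorescence per OD600 is

F = B + S(c + ex)/(1 + c + x).

Here B is induced background, S is the maximal cognate increase, c and x are cognate and candidate concentrations divided by their dissociation constants, and e is the candidate's relative efficacy in this host. Basal AgrA activity can make B as large as S, leaving a twofold window.

Adding each peptide alone at saturation gives

e = (F_sample − F_vehicle)/(F_cognate − F_vehicle).

Any positive e looks like activation. Yet that same peptide lowers the signal whenever e < c/(1 + c), because it displaces a better agonist.

Therefore, titrate every candidate both alone and against nearly saturating cognate AIP. A rise alone with a fall in competition identifies a partial agonist that may inhibit natively. Since B, S and e can all change between hosts, confirm each direction in an S. xylosus reporter.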